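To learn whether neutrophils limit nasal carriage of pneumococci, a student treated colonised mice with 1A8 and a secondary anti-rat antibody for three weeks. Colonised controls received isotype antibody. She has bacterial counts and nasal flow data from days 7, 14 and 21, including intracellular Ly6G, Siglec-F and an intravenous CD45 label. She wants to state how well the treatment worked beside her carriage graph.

Let w be the share of control neutrophils expressing Siglec-F on a given day. Let r and s be treated-to-control count ratios for the Siglec-F+ and Siglec-F− subsets. Because counts add, the overall ratio is R = wr + (1 − w)s.

Suppose, purely for illustration, that w is one quarter. Eliminating that subset while sparing the other gives R = 0.75. Trimming both by a quarter also gives 0.75. Only the first experiment tests carriage without Siglec-F+ neutrophils, yet R cannot distinguish them. The ambiguity matters because weeks of dosing can keep r low while s fluctuates.

She should therefore gate extravascular CD11b+ intracellular-Ly6G+ cells, partition them by Siglec-F and obtain r and s from mean absolute counts on each day. She then reports 100(1 − r) and 100(1 − s), with confidence intervals, next to the total. Comparing them also checks whether the imbalance occurs here, as reports of it conflict.

Unchanged carriage leaves a persisting subset's role open. Increased carriage points to the depleted subset without establishing exclusive responsibility.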